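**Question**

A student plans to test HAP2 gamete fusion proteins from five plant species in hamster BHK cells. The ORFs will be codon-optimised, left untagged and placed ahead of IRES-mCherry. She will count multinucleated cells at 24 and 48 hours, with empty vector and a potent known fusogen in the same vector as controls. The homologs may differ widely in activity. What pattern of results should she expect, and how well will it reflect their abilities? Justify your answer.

**Model answer**

The design measures proteins of unknown strength in a construct modified for convenience, and validates that construct with a strong performer. A modification that a vigorous protein tolerates can leave a marginal one undetectable, so the control may pass while the weakest samples fail.

Some small fusogens behave this way. They fuse cells when expressed alone, but not from IRES-GFP plasmids, even with visible fluorescence and extra time. Nobody knows why. Expression of the upstream ORF might fall below a threshold for fusion, which an independently translated reporter would not show.

For HAP2 with mCherry, this is a risk of unknown frequency. Any homolog that is strongly active in BHK cells will probably register, whereas weak ones may give red cells with only background multinucleation. She could then wrongly divide the family into active and inactive members. Neither the red signal nor the later count excludes this error.

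She should make her primary calls with all five ORFs untagged and monocistronic in one backbone, monitoring transfection in parallel wells and staining nuclei and F-actin. Comparing these with the IRES versions at both times should reveal any effect of the cassette. A reproducible disagreement means that the protein is fusogenic, with construct-dependent detection. Any negative from the reporter vector must be retested alone before she tags it, since a tag can itself impair a weak fusogen.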